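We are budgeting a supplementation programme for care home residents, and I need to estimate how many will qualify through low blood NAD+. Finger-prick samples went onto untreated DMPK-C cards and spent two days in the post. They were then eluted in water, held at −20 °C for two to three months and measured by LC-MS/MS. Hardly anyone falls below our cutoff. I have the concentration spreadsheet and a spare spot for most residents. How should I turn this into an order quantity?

Hold the order, because this spreadsheet may miss many eligible residents. NAD+ drops on untreated cards, by around two fifths over two days at room temperature, but it can then double or more in water eluates, even at −20 °C. Enzymes that survive drying are the likely cause.

Approximately, reading = true concentration × card retention × uncorrected extraction recovery × fold change in the eluate. As an illustration, a true 15 µM with 60% combined retention and recovery and a 2.5-fold rise reads 22.5 µM. A result above your cutoff thus cannot rule out deficiency.

1. Set the old eluates aside. Fresh calibrators, extra standard and added solvent cannot restore them, and the increase is too variable for one correction factor.
2. Use the spare spots only if you can validate their storage, including postage. Otherwise, sample again on guanidinium-coated cards such as DMPK-B, which prevent the rise. Refrigerate and extract promptly, since even these lose about a fifth in a month at 4 °C.
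3. Elute in water containing labelled internal standard. Measure straight away, or bring to 67% acetonitrile by adding two volumes before freezing.
4. Test card storage and extract storage separately over your real holding times, with several donors, some of them low in NAD+. Calculate stability as 100 × stored concentration / initial concentration, with both a floor and a ceiling, such as 85–115%. This matters because the evidence is narrow, and neither the time course nor the effect in deficient people is established.
5. Compare the complete procedure with paired blood extracted immediately, concentrating on values near your cutoff.
6. From the valid results, calculate the fraction below the cutoff. If your sample is representative, multiply it by the number of residents served and the doses per person, and use its confidence interval to set a budget range.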